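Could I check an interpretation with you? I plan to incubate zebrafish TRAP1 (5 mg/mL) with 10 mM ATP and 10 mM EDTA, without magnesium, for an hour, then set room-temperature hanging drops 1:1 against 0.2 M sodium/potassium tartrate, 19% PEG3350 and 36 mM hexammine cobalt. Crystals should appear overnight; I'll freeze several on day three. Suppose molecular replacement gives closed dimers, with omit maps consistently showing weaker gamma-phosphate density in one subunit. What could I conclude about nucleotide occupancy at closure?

I first need to separate two moments: the dimers close during the incubation or soon afterwards, but the map records them three days later. Reading one from the other requires the bound ATP to survive the wait.

Does EDTA guarantee that? Removing magnesium slows hydrolysis greatly, but need not abolish it, and closed TRAP1 holds ATP against its catalytic residues. A half-life of three days needs a rate of only about 0.01 per hour, roughly a thousandth or less of ordinary TRAP1 turnover. Residual activity on that scale is quite plausible. Hexammine cobalt is also not removed by EDTA, although its tightly held ligands make it a poor catalytic substitute for magnesium. The excess ATP offers little protection, because the closed lids trap nucleotide and the lattice hinders reopening.

Would slow hydrolysis affect just one subunit? Closed TRAP1 is asymmetric, with one buckled and one straight protomer, so their rates can differ. Two bound ATPs could therefore become one ATP and one ADP in a consistent position. Several crystals frozen on the same day would all agree.

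I also wonder about local disorder or lower overall occupancy. Either should generally weaken the rest of the nucleotide too, so comparable adenine, alpha-phosphate and beta-phosphate density in both sites would argue against them.

I could conclude only that one site has less ordered gamma-phosphate at freezing, which does not establish unequal occupancy at closure. My likeliest reading is that the dimers closed with two ATPs and one protomer then preferentially hydrolysed its nucleotide. To test that, I would freeze crystals as soon as they appear and at intervals over a week or more, and measure ATP and ADP in washed crystals and freshly closed, rapidly desalted protein. Two ATPs initially, followed by progressive gamma-phosphate loss, would show that the difference developed after closure.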